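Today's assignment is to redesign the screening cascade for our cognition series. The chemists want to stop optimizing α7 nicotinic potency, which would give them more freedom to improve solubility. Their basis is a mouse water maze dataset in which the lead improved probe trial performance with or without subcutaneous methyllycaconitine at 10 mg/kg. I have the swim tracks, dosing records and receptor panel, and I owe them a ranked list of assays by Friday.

My ranking depends on whether that experiment really excluded α7, and nothing here shows receptor blockade in the brain. That methyllycaconitine dose might occupy only around a sixth of the sites. Using 1/(1 − f) for occupied fraction f, the lead would need just 1.2 times its usual concentration to compensate. We could end up designing away the very activity that makes it work.

I need a blocker selected on occupancy. NS-6740 at 10 mg/kg under the skin should get close to 98%, making the hurdle about fiftyfold. Published experience is uneven and the methyllycaconitine estimate is tentative, so I will request ex vivo forebrain binding for both, in about four mice per dose on our schedule. The percentage drop in specific binding from vehicle gives occupancy.

After checking NS-6740 against our lead's α7 currents and other panel hits, we will rerun the maze at a low effective lead dose, with blocker-only and reference-agonist controls. Friday's list will keep the α7 assay. I will consider demoting it only if the benefit survives confirmed blockade.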